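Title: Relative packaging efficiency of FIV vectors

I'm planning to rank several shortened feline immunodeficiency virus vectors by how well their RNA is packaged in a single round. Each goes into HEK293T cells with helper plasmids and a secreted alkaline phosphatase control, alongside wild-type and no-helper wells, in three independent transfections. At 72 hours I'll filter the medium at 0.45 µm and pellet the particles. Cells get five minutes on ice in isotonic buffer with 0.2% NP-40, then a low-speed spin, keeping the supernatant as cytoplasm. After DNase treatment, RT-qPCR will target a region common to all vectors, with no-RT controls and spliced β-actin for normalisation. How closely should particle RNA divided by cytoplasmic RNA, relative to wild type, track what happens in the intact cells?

Your ratio depends on the detergent supernatant being a fair sample of the cytoplasm. Brief NP-40 lysis was developed for cultured mammalian cells, and it relies on an accessible plasma membrane, nuclei that hold together in cold isotonic buffer, and modest RNase activity. HEK293T cells have all of these properties, and expressing FIV vectors gives little reason to expect otherwise.

The main thing I would consider is nuclear leakage, since unexported RNA counted as cytoplasmic would make an export defect look like poor packaging. Five minutes on ice in 0.2% NP-40 is gentle, though, and long nuclear transcripts mostly stay with the chromatin and nuclear framework. As a rough illustration, if a vector had equal nuclear and cytoplasmic pools and 5% of the nuclear pool escaped, your denominator would rise by 5%, with some of that cancelling against wild type. A twofold error would need leaked RNA to equal the true cytoplasmic pool, which implies extensive nuclear breakage or a very severe export defect. Spliced β-actin would not reveal leakage, but testing for its unspliced precursor in the same samples would document it cheaply.

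Carried-over plasmid could also inflate either measurement, because transfected cultures contain plenty of it. Your DNase treatment and no-RT controls address that directly, and a gap of five or more cycles puts its contribution at roughly 3% or less. The no-helper wells likewise show how much vector RNA pellets without particles, which matters mainly for the weakest packagers.

I would expect your normalised ratio to track relative packaging in the intact cells well. Dividing by cytoplasmic RNA accounts for differences in expression, stability and export, while shared recovery losses largely cancel against wild type. Go ahead as planned, trusting differences of roughly twofold or more and treating vectors near the no-helper background as below the assay's ranking limit.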